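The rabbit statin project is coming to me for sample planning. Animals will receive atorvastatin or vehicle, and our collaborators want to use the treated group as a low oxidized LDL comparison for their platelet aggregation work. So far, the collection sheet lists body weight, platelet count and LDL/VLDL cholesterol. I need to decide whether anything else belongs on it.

Less LDL need not mean less oxidized LDL. In wild-type C57BL/6 mice given 4APP, LDL/VLDL cholesterol halves while isolated LDL's oxidation per unit of protein almost doubles, implying a similar total. That isn't established for statin-treated rabbits, so I'll check.

I'll try judging depletion per plasma volume first, using rabbit apoB capture and E06 detection of oxidized phospholipids. Both groups get equal volumes, equally diluted into the linear range. If this signal drops markedly less than cholesterol, cholesterol exaggerates the loss. Antioxidant-protected plasma goes on the sheet.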